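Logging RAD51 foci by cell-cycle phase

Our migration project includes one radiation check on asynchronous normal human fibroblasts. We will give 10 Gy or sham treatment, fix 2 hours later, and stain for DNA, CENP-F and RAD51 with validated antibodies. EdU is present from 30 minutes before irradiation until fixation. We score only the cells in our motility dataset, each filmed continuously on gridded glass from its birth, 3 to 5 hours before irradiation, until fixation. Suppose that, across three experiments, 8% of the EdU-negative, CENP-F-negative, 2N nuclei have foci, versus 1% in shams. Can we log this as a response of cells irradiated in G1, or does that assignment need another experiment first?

RAD51 foci are expected mainly in S and G2, so the obvious objection is that the positive nuclei are misclassified replicating cells. DNA content cannot separate G1 from very early S, and CENP-F is low in both. A dose of 10 Gy also depresses replication, which would weaken an assignment based on EdU added afterwards. Here, however, EdU is present for 30 minutes before irradiation and remains until fixation. Cells already replicating would have labelled before any checkpoint acted.

A cell just entering S at irradiation might incorporate too little EdU to score, but the films address that independently. Every scored cell was 3 to 5 hours old when irradiated and at most 7 hours old when fixed. Normal human fibroblasts ordinarily take longer than that to reach S. An unusually fast cell would also have to escape labelling, which is not a credible explanation for an excess of seven percentage points. A G2 cell with weak CENP-F staining, or one that slipped through mitosis, is excluded by the recorded division and 2N content.

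Damage inherited from the previous cycle, illumination during filming and background staining could each produce some foci. The shams share all three, and show only 1%. The antibodies are validated and the comparison spans three experiments. Restricting the analysis to the motility dataset limits the population described, but does not compromise its phase assignment. Whether the foci represent productive recombination is a separate claim that the proposed entry does not make.

Log this as a response of cells irradiated in G1: RAD51 foci in 8% of the tracked, marker-defined nuclei 2 hours after 10 Gy, versus 1% in shams. I am confident in the assignment because filmed birth times and continuous EdU exposure support it independently. No further experiment is needed.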